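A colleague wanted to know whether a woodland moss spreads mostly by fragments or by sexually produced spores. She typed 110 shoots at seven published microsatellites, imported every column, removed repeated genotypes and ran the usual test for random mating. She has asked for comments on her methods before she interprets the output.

The analysis assumes seven separate loci without checking. Published markers can overlap: in *Lecanosticta acicola*, MD11 falls within MD1, and MD6 partly covers MD10. One fully redundant pair among seven equally variable markers would lift the association index r̄d by about 0.05 despite random mating, even after clone correction. She should locate her primers in an assembly, keep one marker per overlapping group, then redefine genotypes, clone-correct and retest. Lacking an assembly, she can flag pairs with poppr's `pair.ia` and report pruning them as a sensitivity analysis.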